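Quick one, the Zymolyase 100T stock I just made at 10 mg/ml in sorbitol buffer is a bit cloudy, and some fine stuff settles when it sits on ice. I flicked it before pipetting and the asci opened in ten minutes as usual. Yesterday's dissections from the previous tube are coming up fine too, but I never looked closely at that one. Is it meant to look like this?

Yes, that's normal. Zymolyase 100T doesn't dissolve completely at 10 mg/ml, so it is usually used as a slightly cloudy suspension that settles on standing. Your asci opened in the usual ten minutes, so the stock is working.

Keep flicking it just before pipetting so that each digest gets the same dose. There's no need to filter or warm it, and hard vortexing is best avoided. If the tube will last you more than a couple of weeks, freeze small aliquots at -20°C, mixing as you dispense so that the last ones match the first.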